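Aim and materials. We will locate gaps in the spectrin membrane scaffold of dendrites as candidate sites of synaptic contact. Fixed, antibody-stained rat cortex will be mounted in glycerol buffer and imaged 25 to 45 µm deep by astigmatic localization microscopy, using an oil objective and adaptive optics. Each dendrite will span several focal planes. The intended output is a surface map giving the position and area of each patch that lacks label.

Acquisition and analysis. Gap mapping requires a continuous volume. At such depths, fixed astigmatism loses z encoding despite adaptive correction and a near index match, so planes cannot be stitched and misplaced localizations could mimic or hide gaps.

We will therefore retain the correction and increase astigmatism with depth. For every plane, we will simulate the point spread function of our optics and medium, selecting the amplitude that holds the curve of width difference against z constant. Gaps will be scored only after planes acquired with those amplitudes have been merged.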